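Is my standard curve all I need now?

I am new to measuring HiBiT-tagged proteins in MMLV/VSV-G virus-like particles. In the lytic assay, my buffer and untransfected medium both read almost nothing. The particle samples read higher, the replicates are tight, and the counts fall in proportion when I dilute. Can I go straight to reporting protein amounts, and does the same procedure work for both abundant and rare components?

You first need to see what the same particles read without HiBiT. They can give a signal of their own, and it can replicate tightly and dilute linearly, so it would pass every check you describe. Your blanks miss it because they have no particles. Weak LgBiT complementation by viral peptides has been suggested, but is unproven.

Make roughly three separate untagged preps beside your tagged ones, using the same cargo and concentration procedure. Get p30 values for all of them. Run neat, 10-fold and 100-fold dilutions on a single plate with standards and buffer. Take off the buffer value and, using wells in the linear range, work out:

Specific signal = tagged reading − untagged reading × (tagged p30 / untagged p30).

Use your curve only if that beats three times the standard deviation between untagged preps at your input. If it does not, write "undetected above particle background." Back up a narrow pass with a western blot.

Abundance decides how much this matters. At a hundred times the untagged reading, the correction is about 1%. For a rare component, it can remove everything.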